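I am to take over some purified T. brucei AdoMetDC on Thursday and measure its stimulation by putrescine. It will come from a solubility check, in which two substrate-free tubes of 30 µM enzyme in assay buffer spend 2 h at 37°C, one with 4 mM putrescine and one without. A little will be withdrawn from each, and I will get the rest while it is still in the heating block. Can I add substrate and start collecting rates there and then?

The timing would worry me if the enzyme were meeting putrescine only as the assay began. This enzyme is reported to reach full activity with putrescine after 2 h at 37°C, whereas the same treatment does nothing to its activity without putrescine. A freshly mixed pair could therefore give too small a ratio.

My tubes, however, will already have had that treatment. The solubility check supplies the right time, temperature and putrescine concentration, and the control sits alongside throughout. Neither tube will have seen substrate. Another wait would only repeat a finished step, so the ordinary assay is right.

First, I will prepare the substrate dilutions, stopping acid and CO2 traps before the handover. I will use the same assay buffer as the tubes, which is 50 mM HEPES pH 7.2, 50 mM NaCl, 4 mM DTT, 0.25 mg/mL bovine serum albumin and 0.005% (w/v) Nonidet P-40. The substrate for the putrescine arm will contain 4 mM putrescine, so that its concentration stays constant on mixing.

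Second, I will dispense each enzyme sample into warm reaction vials, choosing volumes that give 20 µM enzyme in the final reaction. Blanks will get buffer instead.

Third, I will start both arms with labelled substrate at concentrations spanning Km. The low concentrations matter because saturation can conceal an improvement in catalytic efficiency.

Fourth, I will stop the reactions while product formation is still linear, count the trapped CO2 and subtract the blanks.

Fifth, I will fit kcat/Km for each arm and divide the putrescine value by the control value. Next to that ratio I will write down the buffer, time and temperature of the solubility check, since it serves as my preincubation.

On Thursday I will add substrate as soon as the tubes are handed over.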